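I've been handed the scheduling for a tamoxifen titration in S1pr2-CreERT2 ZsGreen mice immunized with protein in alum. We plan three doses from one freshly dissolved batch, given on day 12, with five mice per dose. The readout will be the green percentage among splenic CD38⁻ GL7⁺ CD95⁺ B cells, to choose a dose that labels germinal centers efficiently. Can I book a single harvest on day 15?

Uneven drug potency would be the usual concern, but everyone gets the same fresh batch.

Am I trusting a marker to name a cell? That goes wrong when others share it, as when liver T cells bearing CD14 are discarded as monocytes. This driver can label memory formed outside germinal centers, early or late, sometimes half of green memory. Labs differ on that, so for a memory sort I'd check with a division reporter, distrusting isotype and bait gates.

But that error needs green to be the evidence of identity. Here three surface markers identify germinal center cells before I look at ZsGreen, and memory cells fall outside the gate. I'll book day 15 with the existing mice and compare labeling percentages across doses.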